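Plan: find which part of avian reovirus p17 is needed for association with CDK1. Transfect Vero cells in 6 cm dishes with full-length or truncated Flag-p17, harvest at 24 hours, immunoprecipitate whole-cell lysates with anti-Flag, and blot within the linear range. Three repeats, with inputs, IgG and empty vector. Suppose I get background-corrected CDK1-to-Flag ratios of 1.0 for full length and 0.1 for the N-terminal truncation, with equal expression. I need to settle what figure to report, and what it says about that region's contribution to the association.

I have CDK1 recovered per unit of precipitated bait, so the arithmetic is 0.1 divided by 1.0. Before settling on that, I want to consider whether anything besides weaker association could produce a tenfold gap.

My first thought is unequal material. The truncation could precipitate less well, or the constructs could change CDK1 abundance, since p17 affects the cell cycle. But expression is equal, dividing by recovered Flag handles capture efficiency, and the blots are linear. CDK1 supply would have to fall roughly tenfold to explain the result, which is unlikely in a partly transfected culture and would be obvious in my inputs. The IgG and empty vector lanes cover nonspecific recovery.

Next I wonder whether the deletion acts indirectly. Removing part of a small shuttling protein could alter its folding or location. Whole-cell lysates avoid losing the mutant to a discarded fraction, and equal expression argues against gross instability, though neither excludes a local structural change. That limits whether I can call the region a contact surface, but I am asking whether it is needed for association, and a supporting role would still count.

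So I would report that the N-terminal truncation co-precipitates about 10% as much CDK1 per unit of Flag-p17 as full length, a 90% or tenfold reduction, with the three individual values shown. I would conclude that the deleted region is required for most of the association detected under these conditions. The residual signal suggests weak remaining association if it consistently exceeds the controls. The 90% describes lost recovery, so I would not present it as a share of binding energy or as evidence that the region binds CDK1 directly or is sufficient alone.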